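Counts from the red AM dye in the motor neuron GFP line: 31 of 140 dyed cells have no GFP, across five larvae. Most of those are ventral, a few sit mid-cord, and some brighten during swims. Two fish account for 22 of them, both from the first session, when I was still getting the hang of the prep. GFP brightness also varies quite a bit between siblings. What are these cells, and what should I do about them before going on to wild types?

Many are probably interneurons that loaded because your first dissections went too deep, mixed with some motor neurons with little or no GFP. With only the skin removed, AM dye mostly labels motor neurons, probably through their axons in the muscle, so 22% without GFP is high. Cutting into muscle can let dye reach the cord directly. The mid-cord cells are probably interneurons, while the ventral ones could be either, and both can be active during swims.

With 22 of the 31 coming from two early fish, recheck their images and calculate the fraction per fish. Extra cells clustered under torn muscle suggest direct loading. Dim GFP throughout suggests weak expression, whereas swollen, steadily bright red cells near the dissection suggest damaged cells that leaked GFP. Cells with repeatable swim responses are probably healthy.

I'd run another three or four larvae sorted for bright GFP, peeling only the skin and loading the intact muscle for a full hour. Take a longer green exposure and a short z-stack. Only about one dyed cell in twenty should lack GFP, though this may vary with dye and age. Define a motor neuron zone by position and soma size using only the red channel, then reveal the GFP and see how often you were right. That estimates the error you'll carry into wild types.

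If it's around one in ten or better, go ahead with those criteria, exclude torn preps and damaged cells, and call the rest putative motor neurons. If it's worse, or identity is essential, use genetic labeling or backfill from muscle with a spectrally distinct dextran the day before.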